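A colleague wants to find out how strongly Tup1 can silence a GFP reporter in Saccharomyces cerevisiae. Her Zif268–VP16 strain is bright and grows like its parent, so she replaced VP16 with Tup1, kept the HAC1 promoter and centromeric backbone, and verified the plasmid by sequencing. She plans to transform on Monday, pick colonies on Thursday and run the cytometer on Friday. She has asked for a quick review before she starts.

Rebuild the fusion on TetR before transforming. Zif268–Tup1 can leave colonies too small to pick even after a week, and neither the HAC1 promoter nor the low-copy backbone protects against this. Her healthy VP16 strain shows only that the activator is tolerated.

Zif268 recognises nine bases, so chance alone supplies dozens of sites in the yeast genome. Stray activation there may be harmless, whereas silencing one essential gene could halt division. TetR uses a 19-base operator and carries Tup1 without that growth problem.

She should clone TetR, a linker with an SV40 nuclear localisation signal, and Tup1, in that order, behind her HAC1 promoter. She should then drive GFP from a TEF1 promoter containing four tet operators and compare it with and without the repressor. Roughly hundredfold repression is a reasonable expectation, and 50 µM tetracycline should reverse it.

The growth evidence is qualitative, and stray silencing is an inferred explanation. She can check her existing plasmid by plating it alongside the new one, but should book the cytometer only after seeing colonies.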